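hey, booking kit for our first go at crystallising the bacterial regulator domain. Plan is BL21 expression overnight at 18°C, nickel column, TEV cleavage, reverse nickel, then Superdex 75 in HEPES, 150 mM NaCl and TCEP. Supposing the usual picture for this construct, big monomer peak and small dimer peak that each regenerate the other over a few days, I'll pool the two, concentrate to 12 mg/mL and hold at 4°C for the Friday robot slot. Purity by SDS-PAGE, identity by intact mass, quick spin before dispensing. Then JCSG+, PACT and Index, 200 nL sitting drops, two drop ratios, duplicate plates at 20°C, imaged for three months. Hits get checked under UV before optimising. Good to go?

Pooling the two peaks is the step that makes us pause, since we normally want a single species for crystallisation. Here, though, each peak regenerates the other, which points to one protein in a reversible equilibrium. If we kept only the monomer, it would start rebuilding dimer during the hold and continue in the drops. Does the sample need to stay uniform for three months, though, or only long enough to nucleate? Nuclei can form in the first hours or day, and this exchange takes several days. Fresh monomer and fresh dimer are therefore two distinct starting materials, with different shapes and possible crystal contacts. Either might be the only one that crystallises, and the other could hinder it as an impurity would. We cannot predict which, so the small peak deserves the same trial as the large one.

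That makes both the pooling and the cold hold risky. Merging the peaks gives us a mixture at once, and refrigerating them separately gives us mixtures by Friday. Blank plates might then persuade us to abandon a workable construct. The slow exchange can help us before the column, however, since concentrated protein left to stand may build up more dimer than the first trace suggests.

We should keep the protein at several mg/mL for about three days at 4°C, then run size exclusion just before the robot slot. Collect the peaks separately, omitting the overlap, and immediately set identical screens from each at matched concentration, flash-freezing the remainder for follow-up.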